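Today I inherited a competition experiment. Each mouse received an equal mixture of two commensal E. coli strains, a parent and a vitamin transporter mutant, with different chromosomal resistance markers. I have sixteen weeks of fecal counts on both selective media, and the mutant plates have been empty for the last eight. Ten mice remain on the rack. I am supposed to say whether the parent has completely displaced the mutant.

Having both strains in one animal controls for differences between hosts, but my ratio still describes only what is shed. Displacement is a claim about the intestine, where a strain can persist despite two months of empty fecal plates.

I will therefore take all ten mice to one endpoint and collect fresh feces immediately before necropsy. Contents from the proximal small intestine, ileum, cecum and colon will go into individual tubes, with instruments changed between sites. Each sample gets weighed, homogenized, diluted and plated on both media.

For each strain, I need colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). I will repeat that calculation with one colony to get the limit, since scant contents make a blank less informative. Then I can compare the strains within each mouse and segment.

Verified mutant colonies anywhere would rule out complete displacement in that animal. If I find none, I can only say it was undetected at those sites and limits. The evidence for concealed carriage is slim, so matching final feces against segments will be my check under competition.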